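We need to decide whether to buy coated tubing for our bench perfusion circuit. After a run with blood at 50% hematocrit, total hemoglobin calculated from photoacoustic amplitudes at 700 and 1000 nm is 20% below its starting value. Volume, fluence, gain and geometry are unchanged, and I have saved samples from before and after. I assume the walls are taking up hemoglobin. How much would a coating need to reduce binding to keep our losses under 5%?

In concentrated blood, near-infrared photoacoustic estimates of hemoglobin track intact cells, so lysis lowers them even when no hemoglobin leaves the liquid. Your drop could mean that roughly a fifth of the cells have burst.

Before buying anything, assay total hemoglobin chemically in both samples and spin aliquots. An unchanged total with redder supernatant points to cell damage. In that case, estimate the lysed fraction as 1 − (final reading/starting reading). This relationship is only lightly tested, so calibrate it with known mixtures of your blood and its lysate. Pursue binding only if the assayed total has fallen.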